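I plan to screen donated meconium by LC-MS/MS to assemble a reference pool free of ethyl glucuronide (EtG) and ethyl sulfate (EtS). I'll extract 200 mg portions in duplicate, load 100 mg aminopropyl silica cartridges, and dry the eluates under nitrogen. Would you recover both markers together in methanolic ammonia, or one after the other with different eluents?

Releasing everything at once from a crude extract gives impurities a route into the measurement, where they can stifle the signal. Sequencing laboratories meet this when impure DNA from blood cultures disables their nanopores, probably through carried-over contaminants.

Here, methanolic ammonia brings meconium interferences to the spectrometer. They could conceal low concentrations, and you would admit positive specimens to your negative pool.

Elute successively, because ammonia in acetonitrile releases EtS while leaving EtG and interferences behind. From the washed, dried cartridge, collect EtS with 1 mL of 5:95 ammonium hydroxide/acetonitrile. Next, 1 mL of 1% formic acid in methanol removes interferences while sparing EtG. Rinse with methanol, dry, and collect EtG with 1 mL of 3% formic acid in methanol. Evaporate the fractions in separate vials.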